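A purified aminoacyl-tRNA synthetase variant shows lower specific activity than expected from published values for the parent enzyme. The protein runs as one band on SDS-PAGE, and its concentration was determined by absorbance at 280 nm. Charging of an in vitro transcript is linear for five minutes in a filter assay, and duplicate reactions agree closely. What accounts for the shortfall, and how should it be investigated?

My best bet is that only part of the enzyme or transcript is active, although the variant may really be slower. A280 and SDS-PAGE cannot distinguish active from inactive protein, and linear, reproducible assays can still carry systematic errors.

The quickest test is to assay the parent alongside the variant with the same reagents. If both are low, suspect the substrate or assay. If only the variant is low, suspect its active fraction or the mutation.

- Some protein may be inactive. Titrate active sites by the burst of ATP consumption with amino acid and pyrophosphatase, then recalculate the rate. Check A260/A280 too, since values well above 0.6 suggest nucleic acid is inflating the concentration. Repurify by ion exchange or gel filtration if needed.
- The transcript may be misfolded or have ragged ends. Measure its charging plateau with excess enzyme. If this is low, heat it to 80 °C for two minutes, add 10 mM magnesium chloride at about 60 °C, and cool slowly. Try native tRNA as well, because some synthetases depend on modifications.
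- Conditions may differ from the published ones. Match the temperature, pH and magnesium, use fresh ATP, and raise each substrate separately to check saturation.
- The filters may undercount product, especially with tritium. Check the label's specific activity, and take a known amount of labeled aminoacyl-tRNA through the washes.

If the gap persists per active site, measure kcat and Km for both proteins, spanning roughly 0.2 to 5 times Km, and confirm with an independent prep. Pyrophosphate exchange and single-turnover transfer will then help locate the defect. Dilute the enzymes into buffer containing 0.1 mg/mL BSA, since adsorption at nanomolar concentrations can mimic poor catalysis.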